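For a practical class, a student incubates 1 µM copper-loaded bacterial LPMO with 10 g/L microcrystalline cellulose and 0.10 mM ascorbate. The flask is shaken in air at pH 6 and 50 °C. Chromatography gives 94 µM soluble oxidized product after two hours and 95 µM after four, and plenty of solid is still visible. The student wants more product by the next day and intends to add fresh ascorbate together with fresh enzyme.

**Question 1. What most likely ended production?**

The ascorbate ran out. The nearly identical readings confirm that the reaction has stopped, and each cleavage requires about one ascorbate. Dividing 95 µM product by the 100 µM supplied gives 0.95, so soluble product alone accounts for almost all of it. Any oxidized sites on the solid, and any side reactions, would only bring consumption closer to completion. Very little of the cellulose has been converted, so a shortage of substrate is unlikely.

**Question 2. Is there a reason to withhold ascorbate from this flask?**

There is none. That concern arises when a reaction stalls well short of its reductant supply, for example at a few hundred micromolar product from 1 mM ascorbate. There, the enzyme may have failed while usable reductant remains. Fresh enzyme alone can then restart production, and extra ascorbate can lower the yield, probably through peroxide damage. This flask began with only 0.10 mM, and that amount is accounted for. New enzyme by itself would have practically no reductant to use, so the student's plan is sound. The original enzyme may still be active, but a fresh dose covers any loss.

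**Question 3. How should the student carry out the plan and assess it?**

The student should first set aside a well-mixed portion as an unfed control. The remainder receives another 0.10 mM freshly dissolved ascorbate and 1 µM copper-loaded enzyme, and the added volume is recorded. Both portions are shaken at 50 °C for about 20 hours.

The student then filters them, digests the soluble products with an endoglucanase, and measures oxidized dimers and trimers by chromatography. Correcting the fed sample for dilution and subtracting the control gives the gain. The new ascorbate can support at most about 100 µM additional product. A gain near that ceiling means that the reductant has been spent again and that another round would need more.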